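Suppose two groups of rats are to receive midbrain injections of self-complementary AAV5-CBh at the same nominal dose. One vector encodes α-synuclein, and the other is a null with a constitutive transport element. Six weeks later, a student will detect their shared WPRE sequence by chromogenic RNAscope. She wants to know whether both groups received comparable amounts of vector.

**1. What should she expect to see, and what does it tell her?**

The null will give lower signal density, as it does even at 1.5 times the dose. Faster RNA decay and a less potent preparation are among the possible causes, but neither has been demonstrated. Faintness alone therefore doesn't show underdelivery.

**2. How should she assess delivery?**

She should match stocks by droplet digital PCR, checking agreement across replicate dilutions. That sets the input without closing the signal gap. Next, she should see whether staining covers the target with an extent that fits the dose. Since coverage could hide a weak preparation, she should also compare WPRE signal with tissue vector DNA in a few rats before degeneration begins.

**3. What should she do with the results?**

Less null DNA calls for checking the lot and injection. Similar DNA and similar signal permit density comparisons at that time point. Equal DNA with fainter null staining supports equal delivery, so she should keep the dose and stop judging delivery by density.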